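A stem cell population that falls behind by one doubling daily keeps only an eighth of its share after three days. This matters in differentiation screens, where potent factors act within a day and then slow their cells' growth. Waiting for a fuller response lets later consequences remove the evidence of the first.

Exercise.

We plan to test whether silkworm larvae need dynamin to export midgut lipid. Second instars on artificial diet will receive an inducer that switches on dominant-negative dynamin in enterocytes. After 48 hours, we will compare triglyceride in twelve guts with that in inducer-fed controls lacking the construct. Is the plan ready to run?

Solution. One endpoint follows a long treatment, leaving time for secondary effects to undo the primary one. Retained fat is the counterpart of the responding stem cells, although the likely loss here is from within cells. An ordinary triglyceride value could falsely clear dynamin of any role.

In Drosophila larvae, this block loads the gut within 3–6 hours, but droplets are strongly reduced by 24, possibly through failing uptake. Those guts should be collected at about 6 hours.

Silkworms may differ, so run a pilot first. Stain both groups with Nile red at 0, 3, 6, 9, 12, 24 and 48 hours, and move the assay to the earliest time of heavy loading.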